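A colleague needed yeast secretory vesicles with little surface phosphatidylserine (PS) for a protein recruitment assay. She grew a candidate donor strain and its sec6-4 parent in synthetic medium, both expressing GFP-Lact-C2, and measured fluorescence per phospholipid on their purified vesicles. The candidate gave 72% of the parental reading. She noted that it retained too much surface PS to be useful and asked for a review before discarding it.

Keep the strain for now. Even vesicles lacking PS carry Lact-C2 fluorescence, possibly two-thirds of the parental level after growth in synthetic medium. That estimate is poorly established, so measure it yourself. Repeat the preparation alongside probe-expressing sec6-4 cho1Δ cells, using the same medium with 1 mM ethanolamine throughout. Express the candidate and cho1Δ readings as fractions of the parent's, r and b, and calculate (r − b) / (1 − b). If b were 0.67, your candidate would retain only about 15% of normal exposure and might suit your purpose.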